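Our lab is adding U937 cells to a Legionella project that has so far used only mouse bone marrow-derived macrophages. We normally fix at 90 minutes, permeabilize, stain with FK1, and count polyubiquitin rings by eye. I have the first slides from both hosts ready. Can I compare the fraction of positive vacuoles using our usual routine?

Probably, since both hosts typically give about 55–80% positive wild-type vacuoles when stained intact. The catch is that FK1 also detects cytosolic polyubiquitin, which can bury rings and mimic weak recruitment. Whether U937 cells suffer from this varies by lab, so run wild-type and dotA controls in each host at matching, unsaturated settings.

If they are easy to tell apart, count as usual. If glowing cytosol conceals the positive control, don't report a reduction. Gently break both cell types, spin their postnuclear supernatants onto coated coverslips, and fix and stain those vacuoles.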